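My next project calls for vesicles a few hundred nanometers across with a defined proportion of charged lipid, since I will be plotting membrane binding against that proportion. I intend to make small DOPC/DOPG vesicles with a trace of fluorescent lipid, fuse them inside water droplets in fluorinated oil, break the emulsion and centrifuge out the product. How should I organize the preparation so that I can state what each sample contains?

The tempting shortcut is to copy the weighed ratios onto my graph. But lipids need not come through an emulsion workflow equally. For 84:15:1 DOPC/DOPG/rhodamine-PE, fused in FC-40 with Krytox and PEG–PFPE, released overnight and pelleted, DOPC and dye are retained about a third as well as DOPG. That more than doubles the charged fraction. For other mixes or conditions, I have to find out whether there is a shift and how large it is.

First, I'll settle on one oil, surfactant blend, release time and spin protocol, since retention reflects the whole procedure. I'll set aside a portion of every starting mix.

Second, I'll analyze each portion alongside its finished vesicles by LC-MS/MS, adding EquiSPLASH internal standards at 0.05 μg/mL per lipid. This is the measurement my graph depends on. A zeta reading won't do, because any remaining Krytox could look like additional anionic lipid.

Third, I'll divide final by initial standardized signal for each lipid and normalize to DOPG, giving r. I'll treat the dye's r as approximate because it has no matched standard. Starting fractions multiplied by r and rescaled to sum to one give me the finished fractions. If the ratios haven't changed, I can keep the recipe.

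Fourth, where they have changed, I'll try supplying more of the poorly retained lipids. For targets tᵢ, my starting fractions will be xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Retentions of one third, for instance, suggest weighing in about 5.5% DOPG to finish at 15%.

Fifth, I'll make that recipe as a pilot and repeat the lipid analysis, because the formula assumes that retention is independent of the mix. I'll also size and count the vesicles, as cutting DOPG may reduce fusion and leave me short of material.

Batches with adequate size and yield will go into the binding assay, and I'll plot each at its measured composition.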